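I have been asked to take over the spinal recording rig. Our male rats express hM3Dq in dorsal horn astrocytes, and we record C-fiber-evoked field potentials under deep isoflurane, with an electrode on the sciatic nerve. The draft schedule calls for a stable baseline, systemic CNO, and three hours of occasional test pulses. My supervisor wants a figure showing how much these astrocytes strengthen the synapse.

What will the cord be receiving when the drug arrives? My rat will lie still, with almost no touch or movement input. That input appears to set the direction of the astrocytes' effect, so I should expect depression from CNO alone. The same lack can prevent later hypersensitivity in rats dosed asleep.

I will supply the input by pairing CNO with sciatic stimulation at 50 Hz, using 0.1 ms pulses for five minutes, at an intensity recruiting only Aβ fibers. Because the evidence is limited, I will also run CNO alone and confirm that stimulation alone changes nothing.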